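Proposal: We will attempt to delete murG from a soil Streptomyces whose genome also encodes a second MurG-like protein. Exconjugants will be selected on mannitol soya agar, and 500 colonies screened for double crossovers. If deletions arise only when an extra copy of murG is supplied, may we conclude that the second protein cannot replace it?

Review: The inference rests on a mutant's absence from a single medium. Such an absence can't distinguish a cell unable to live from one unable to establish itself there, and the extra-copy control bypasses both difficulties.

In Kitasatospora viridifaciens, murG deletions aren't recovered on routine maltose-yeast extract agar, yet those selected on high-sucrose LPMA subsequently grow normally on it. The cause is unknown and the evidence covers one species, so I only suspect the same here. Still, you could dismiss a functional substitute.

Please select in parallel on LPMA, with 20% sucrose, including a dispensable gene deletion on both media. Keep plates for two weeks, and remain on LPMA through double-crossover screening. Confirm complete loss by sensitive PCR, then transfer promptly to routine agar. Hyphal growth there would show that murG is dispensable, whereas failure on both media would support essentiality only under the conditions tried.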